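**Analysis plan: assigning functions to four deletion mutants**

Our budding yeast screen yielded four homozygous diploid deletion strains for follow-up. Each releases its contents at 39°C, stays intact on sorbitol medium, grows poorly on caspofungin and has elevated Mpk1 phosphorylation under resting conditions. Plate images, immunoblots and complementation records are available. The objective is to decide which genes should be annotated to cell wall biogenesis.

Annotation will await three tests, because excessive turgor against a reinforced wall can reproduce this entire profile.

1. We will plot fractional A600 over time in 150 µg/ml Zymolyase 20T, including wild-type and enzyme-free controls.
2. We will quantify intracellular glycerol per unit of culture density without stress.
3. We will rescore all phenotypes after deleting GPD1 and GPD2 together.

Accelerated digestion, unchanged glycerol and no suppression will support wall biogenesis. Delayed digestion, elevated glycerol and suppression will support glycerol homeostasis. Discordant strains will be reported only as having constitutive wall stress.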